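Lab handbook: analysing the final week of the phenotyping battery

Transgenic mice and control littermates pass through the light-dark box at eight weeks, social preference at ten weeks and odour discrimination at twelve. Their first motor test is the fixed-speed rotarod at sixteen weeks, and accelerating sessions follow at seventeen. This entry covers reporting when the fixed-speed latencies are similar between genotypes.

1. Read the test order, because earlier rod practice can let impaired mice catch up with controls. Here the accelerating sessions come afterwards, so the fixed-speed scores belong to naive animals.
2. Compare genotypes across speeds as usual, treating the mouse as the unit, because its repeated trials are correlated.
3. Give the difference with its confidence interval, so that readers can see how large a deficit remains plausible.
4. Report that no coordination deficit was detected. No additional cohort or task is needed, since there was no earlier training to hide one.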